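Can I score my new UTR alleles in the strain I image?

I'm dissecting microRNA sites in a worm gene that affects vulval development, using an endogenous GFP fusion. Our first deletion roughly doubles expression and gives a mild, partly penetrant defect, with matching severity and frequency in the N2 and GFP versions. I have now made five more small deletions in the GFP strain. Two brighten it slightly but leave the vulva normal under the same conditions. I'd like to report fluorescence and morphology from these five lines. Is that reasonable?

Yes, go ahead. The concern with phenotyping a knock-in is that the tag can reduce activity just enough to conceal the effects of overexpression. When the only reassurance is a healthy strain, a normal blot or agreement in a very severe mutant, you need matching edits in untagged animals.

Your first deletion already answers that concern. It produces a moderate phenotype, close to the threshold where a weakened fusion should be most evident, and it behaves alike with and without GFP. You have no need to remake the five alleles in N2.

For each line, divide background-subtracted fluorescence by the corresponding value for the unedited GFP parent, using the same cells and stage. Score vulval morphology blind on a graded scale, with that parent as your baseline and the original deletion as a positive control.

Describe the two quiet alleles as raising expression without a detectable vulval defect under your conditions. If you want to call those sites dispensable, first test them together and with a parallel repressor removed, comparing the latter against the repressor mutant alone.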